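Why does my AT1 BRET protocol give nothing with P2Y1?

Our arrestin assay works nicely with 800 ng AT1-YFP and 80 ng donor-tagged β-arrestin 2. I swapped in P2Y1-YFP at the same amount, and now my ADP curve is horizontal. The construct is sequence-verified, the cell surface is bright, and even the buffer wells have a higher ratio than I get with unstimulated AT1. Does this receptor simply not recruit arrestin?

Best answer: Your buffer wells suggest it already has. Plentiful P2Y1 can supply enough spontaneously active receptor to occupy arrestin without ADP, even under conditions that suit AT1.

Leave arrestin at 80 ng and take receptor from 800 ng to about 1 ng in threefold steps, replacing the missing DNA with empty vector. Test buffer, 10 µM ADP and 1–10 µM MRS2500 separately at every step. If this inverse agonist lowers BRET while ADP does little, expression is still too high. Keep the amount that reliably gives the biggest ADP increase over buffer.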